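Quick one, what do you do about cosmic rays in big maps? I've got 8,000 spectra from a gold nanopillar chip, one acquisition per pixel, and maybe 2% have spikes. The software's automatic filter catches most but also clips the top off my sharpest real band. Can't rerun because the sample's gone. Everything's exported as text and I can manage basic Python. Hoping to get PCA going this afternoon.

I'd go back to the unfiltered data and compare each spectrum with its neighbours on the map. A real band recurs at the same wavenumber, whereas a cosmic ray rarely does, so you can protect even your sharpest peak.

Load the data into a NumPy array called cube, shaped as rows, columns and wavenumbers, and try this before any smoothing or normalisation:

```python
import numpy as np
from scipy.ndimage import median_filter, binary_dilation

cube = cube.astype(float)
ref = median_filter(cube, size=(3, 3, 1), mode="mirror")
r = cube - ref
r -= median_filter(r, size=(1, 1, 7))
noise = 1.4826 * np.median(np.abs(r), axis=2, keepdims=True)
mask = (r > 8 * noise) & (cube - ref > 0)

protect = (wn > 995) & (wn < 1010)  # your sharp band
mask = binary_dilation(mask, np.ones((1, 1, 3), bool))
mask[:, :, protect] = False

clean = cube.copy()
x = np.arange(cube.shape[2])
for i, j in np.argwhere(mask.any(axis=2)):
    bad = mask[i, j]
    clean[i, j, bad] = np.interp(x[bad], x[~bad], cube[i, j, ~bad])
```

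Here wn is your wavenumber axis. Set the protected window to cover your band, since a SERS hot spot can also stand out from its neighbours.

Then make three checks:

- Count the flagged spectra. You expect about 160, so raise the threshold if you get many more.
- Overlay twenty before and after. Flags piling up at one wavenumber suggest a real band or a hot detector pixel.
- Plot the spectra with the highest intensity in the protected window, and remove any spikes there by hand.

If tuning takes more than half an hour, just drop the spiked spectra. Losing 2% will hardly affect PCA unless you're hunting rare features, provided you aren't selectively discarding hot spots.

Then subtract baselines, mean-centre and run PCA. Any surviving spike tends to show up as a needle in a loading with one extreme score, so remove that spectrum and rerun.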